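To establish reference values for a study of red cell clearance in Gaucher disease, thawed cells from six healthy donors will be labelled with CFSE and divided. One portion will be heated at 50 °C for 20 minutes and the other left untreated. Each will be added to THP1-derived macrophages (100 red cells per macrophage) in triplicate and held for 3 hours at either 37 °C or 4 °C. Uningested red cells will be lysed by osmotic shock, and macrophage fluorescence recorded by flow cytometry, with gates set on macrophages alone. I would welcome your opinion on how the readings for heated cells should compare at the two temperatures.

This assay depends on the difference between binding a red cell and engulfing it. Heating at 50 °C damages the spectrin skeleton, producing rigid, rounded cells with altered surfaces that macrophages readily recognise. Some binding can occur in the cold, but engulfment needs actin remodelling and membrane movement, which essentially stop at 4 °C. CFSE is covalently attached to red cell proteins, so a macrophage that takes up a labelled cell becomes fluorescent.

Could red cells stuck to the outside survive the osmotic shock and be counted as ingested? To distort the comparison, they would have to survive in large numbers, and much more so at 37 °C. That is unlikely here. Red cells burst quickly in strongly hypotonic solution, and heated cells, having lost spare membrane, are more fragile than normal. Lysis releases their labelled cytoplasmic protein, leaving any attached ghosts much dimmer than intact cells. The 4 °C wells also receive the same cells and the same shock, so they give a reasonable estimate of this residue, even if binding is somewhat weaker in the cold.

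Heated cells should therefore give a much higher reading at 37 °C than at 4 °C. At 37 °C, expect a substantial CFSE-positive macrophage population, spread over a range of intensities because individual macrophages take up different amounts. At 4 °C, expect few positive events and fluorescence close to that of macrophages alone. The size of the gap will vary among donors, but its direction should be the same for all six. Untreated cells at 37 °C should generally give lower readings than heated cells.

The design is sound for its purpose. Average the triplicates and subtract each donor's 4 °C value from the matching 37 °C value to obtain your reference for engulfment.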